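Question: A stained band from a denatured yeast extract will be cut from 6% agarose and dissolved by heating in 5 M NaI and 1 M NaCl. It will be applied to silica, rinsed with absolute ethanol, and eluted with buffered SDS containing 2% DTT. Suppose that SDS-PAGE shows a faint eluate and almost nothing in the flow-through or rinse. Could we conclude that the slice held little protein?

Model answer: The inference rests on examining only the liquids from a capture step that follows heating. Anything that heat has made hard to dislodge stays on the solid, so a plentiful sample can look scarce.

Here the unexamined solid is the silica. Protein melted without reductant apparently remains there, possibly crosslinked by oxidation, and DTT at elution does not restore recovery. The result therefore cannot distinguish a poor band from poor release, and we risk underestimating an abundant protein.

Repeat the extraction with about 1% fresh DTT or β-mercaptoethanol added before heating, which greatly lessens this loss. Keep the same salts, and bring the pH just below 5 if the protein is small. Process a known amount of protein alongside. Only if that control recovers well, while the yeast eluate stays faint, is scarcity a reasonable conclusion.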